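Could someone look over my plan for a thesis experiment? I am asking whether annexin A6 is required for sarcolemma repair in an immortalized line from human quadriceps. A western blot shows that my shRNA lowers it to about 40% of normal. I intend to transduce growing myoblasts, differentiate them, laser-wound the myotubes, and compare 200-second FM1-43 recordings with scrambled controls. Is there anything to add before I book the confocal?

Best answer: Book an extra hour and buy gridded dishes. At that depletion, be prepared for about half your recordings to show neither clear resealing nor clear failure. Tallying just the obvious failures could miss much of the effect.

Photograph and number your targets and some untouched neighbors, noting their grid squares. Wound in 2 mM calcium at a dose most controls tolerate, and record the dye as planned. Sixty minutes later, find each position again. Your main result is the number of wounded cells that vanished divided by the number you wounded. Report repaired, unrepaired and undetermined traces beside it.

Also check fusion first, because myoblasts short of annexin may never form myotubes. If yours stall, transduce around eight hours into differentiation. Measure depletion by immunofluorescence, as your blot would include unfused cells.

This has not worked uniformly across labs, so validate it in your line with a viability dye and those untouched neighbors. If dead cells cling on, or knockdown alone detaches cells, attachment is the wrong readout.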